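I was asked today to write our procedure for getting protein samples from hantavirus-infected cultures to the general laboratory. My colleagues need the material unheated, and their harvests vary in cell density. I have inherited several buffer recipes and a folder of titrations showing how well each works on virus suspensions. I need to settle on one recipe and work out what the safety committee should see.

Virus in infected cells can survive a reagent that readily destroys it in suspension, and harshness does not tell me which reagent will fail. So the folder cannot make this choice. I should expect unheated 1% SDS to leave infectivity, and I cannot rely on Triton or urea. Viscous lysate might protect virus, or there might be too little reagent per cell, but those are guesses.

I will begin with 0.5% NP-40 for 30 minutes. Its support is modest, so I need our own virus, our complete buffer and replicates of our heaviest harvest in the least liquid.

What could give me a false negative? Detergent could block infection, so I will dilute and ultrafilter twice at 100 kDa, then confirm that a small spike grows in processed uninfected lysate. Filtration could lose virus, so saline-treated infected cells go through it too. Survivors could be scarce and invisible, so I will allow at least 7–9 days on fresh cells, passage onward, and immunostain plaque assays of the supernatants.

One positive replicate means I reject the recipe. Nothing moves until the committee approves.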